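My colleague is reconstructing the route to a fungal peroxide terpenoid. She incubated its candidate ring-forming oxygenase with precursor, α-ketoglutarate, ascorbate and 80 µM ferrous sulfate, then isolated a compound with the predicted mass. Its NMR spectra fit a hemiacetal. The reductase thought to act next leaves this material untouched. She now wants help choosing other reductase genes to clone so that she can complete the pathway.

The cloning should wait, because the reductase may have been offered the wrong compound. Unbound Fe(II), maintained by ascorbate, can open an endoperoxide and rearrange it to an isomer. Neither a correct mass nor clean spectra establish that the oxygenase made this hemiacetal.

She should repeat the first reaction with no iron supplement, using oxygenase purified without chelators so that it keeps its own metal. Suitable conditions are 10 µM protein, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, for 2.5 hours at 30 °C. A matched reaction receives 100 µM FeSO₄. Inactive protein can be loaded with iron and desalted.

After an acid-free quench, she should look for a peak of the same mass but different retention time in the unsupplemented sample. If one appears, that is the compound to offer the reductase. This explanation has little direct precedent, so she should check whether Fe(II) and ascorbate alone turn it into her hemiacetal. If both reactions give only the hemiacetal, screening other reductases becomes reasonable.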